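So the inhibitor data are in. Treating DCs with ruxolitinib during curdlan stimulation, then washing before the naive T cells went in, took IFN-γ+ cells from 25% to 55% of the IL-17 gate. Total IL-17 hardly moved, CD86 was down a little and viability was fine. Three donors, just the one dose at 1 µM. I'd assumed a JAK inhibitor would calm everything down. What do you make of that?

My best bet is that you've removed a brake. Dectin-1 induces IFN-β, which feeds back through JAK1 and helps DCs activate TGF-β, restraining IFN-γ in developing Th17 cells. The Syk/CARD9 pathway driving Th17-promoting cytokines doesn't need JAKs, so IL-17 would hold up. The CD86 dip also fits lost interferon signalling.

The close runner-up is lost IL-10 feedback, which would raise IL-12 and IL-23, and both could be happening. Drug carryover is less likely, since it should reduce IFN-γ.

Next, I'd compare ruxolitinib with anti-IFNAR2, anti-IL-10R, both and isotype, at about 10 µg/mL during curdlan stimulation only. Measure IL-12p70, IL-23 and IL-1β, starting with any supernatants you've saved, and assess active TGF-β with reporter cells plated on the DCs. Then try rescuing the ruxolitinib co-cultures with active TGF-β1 (1 to 2 ng/mL) or IL-12-specific blockade. If anti-IFNAR2 mimics the drug and lowers active TGF-β, that supports the first explanation, while an anti-IL-10R effect with raised IL-12 supports the second. Adding IFN-β won't be a useful rescue while its signalling is blocked.

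Three donors at one dose is a good lead. Extend it to about six, with 0.1, 0.3 and 1 µM against DMSO, checking DC phospho-STAT1 and phospho-STAT3. Include absolute counts, IL-10, c-MAF and T-bet to see whether the wider Th17 programme has shifted.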